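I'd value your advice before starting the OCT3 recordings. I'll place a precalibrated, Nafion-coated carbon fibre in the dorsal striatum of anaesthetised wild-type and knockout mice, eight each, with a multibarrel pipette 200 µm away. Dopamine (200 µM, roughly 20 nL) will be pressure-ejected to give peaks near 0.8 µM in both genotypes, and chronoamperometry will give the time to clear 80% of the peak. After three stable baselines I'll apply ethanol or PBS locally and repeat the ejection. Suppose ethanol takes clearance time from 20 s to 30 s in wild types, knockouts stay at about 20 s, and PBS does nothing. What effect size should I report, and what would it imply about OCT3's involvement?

Each ejection delivers about 4 pmol of dopamine, most of which is diluted or taken up before reaching the fibre. Matching peaks could conceal different delivered amounts in the two genotypes, and a larger load can clear more slowly. However, both start at about 20 s from the same peak, which argues against an important mismatch. Each animal is also its own reference, so with ejection settings held fixed after baseline, a loading difference cannot readily create slowing that appears only after ethanol.

Dopamine near the fibre then leaves through the dopamine transporter, OCT3 and diffusion. Added fluid or repeated pulses could alter that clearance, but the stable baselines and PBS result exclude a substantial effect. Lifelong OCT3 loss could alter the other routes, although compensation would have to abolish the ethanol sensitivity of a separate target to explain this pattern. That is less likely than loss of the sensitive route itself.

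Finally, the remaining dopamine crosses the Nafion and is oxidised. Ethanol might change the electrode's response, but a simple change in gain would not alter the time to clear 80% of the peak. A response slowed enough to add 10 s should also appear in knockouts, and it does not.

The effect to report is a 10 s, or 50%, prolongation of clearance time in wild types against approximately none in knockouts. The key estimate is the genotype difference in PBS-corrected change, about 10 s, with its confidence interval. This supports the conclusion that ethanol's slowing of striatal dopamine clearance depends on OCT3 under these conditions. It does not establish direct binding of ethanol to OCT3, or mean that OCT3 carries half of dopamine uptake.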